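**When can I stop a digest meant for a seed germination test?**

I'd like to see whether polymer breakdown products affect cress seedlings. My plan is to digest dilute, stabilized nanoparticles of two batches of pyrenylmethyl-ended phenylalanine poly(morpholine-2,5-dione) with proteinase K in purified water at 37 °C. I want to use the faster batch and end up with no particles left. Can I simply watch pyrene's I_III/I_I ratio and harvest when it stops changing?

No, because the curve first flattens at a turning point, while particles are still there. For this material the ratio starts around 0.6, about where water would put it, and digestion drives it upward, opposite to free pyrene escaping a micelle. It then tops out and gives back part of the gain. At the top, dynamic light scattering (DLS) still shows roughly a third of the original count rate, so your cress would get leftover particles too.

Begin with triplicates with and without 2 mM NaOH, read by fluorescence and DLS before and after 24 hours at 37 °C. Don't use the resulting ratio as a target for the enzyme. Then add about 167 µg/mL proteinase K to fresh particles, excite at 339 nm, and log 387 nm over 376 nm until well beyond the top.

If only the base-treated samples go up and lose counts, pick the batch that peaks first; otherwise pick by DLS. Either way, keep digesting and check for leftovers separately before harvesting, comparing count rate with a particle-free enzyme and stabilizer blank, since DLS sizes are untrustworthy by then.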